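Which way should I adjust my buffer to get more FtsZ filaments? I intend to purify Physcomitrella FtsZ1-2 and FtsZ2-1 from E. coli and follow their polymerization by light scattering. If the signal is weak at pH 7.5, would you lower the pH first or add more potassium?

Either change precipitates these two recombinant proteins. They aggregate in acidic or neutral buffer and as salt rises, so a stronger signal would mislead you.

Keep them in glycine at pH 9.5–10.5 with 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol during purification. Titrate with KOH, since sodium inhibits them. For polymerization, give 7.5 µM tag-free protein 2–5 mM GTP at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Accept the signal once negative-stain electron microscopy shows filaments only with GTP.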